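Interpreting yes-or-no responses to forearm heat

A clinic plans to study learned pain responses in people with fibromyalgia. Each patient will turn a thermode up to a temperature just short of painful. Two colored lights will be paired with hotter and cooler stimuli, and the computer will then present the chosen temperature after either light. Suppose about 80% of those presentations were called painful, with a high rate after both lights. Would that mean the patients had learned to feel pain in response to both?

That result would not establish it. The interpretation assumes that the chosen temperature would otherwise hurt no more than half the time at test, and self-adjustment does not guarantee this.

In healthy young adults conditioned with vibration cues and lower-back electrical pulses, a train self-set just below threshold is called painful on roughly three quarters of test trials. Whether heat, the forearm or patients behave similarly is a risk to check here. Learning that spreads to both cues is one candidate explanation, alongside sensitization, altered use of the scale and the loss of control and predictability. A high overall rate cannot distinguish them.

Work through the following steps.

1. Verify that both lights precede exactly the same test temperature and duration.
2. Pilot that stimulus in the intended patient group, with computer delivery and the hotter and cooler conditioning trials in place. Repeating the hand adjustment would only reproduce the calibration conditions.
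3. For each light, divide the painful answers by the number of test presentations. Average the two values and compare the result with the goal of about 50%.
4. Do this block by block and after any recalibration, so that drift is not hidden in a session average.
5. If the rate is far too high, try a lower calibration target or a slightly cooler test stimulus. Run the pilot again to find out whether the change works.
6. If the conditioning temperatures depend on that target, confirm that the hotter one remains painful, within the approved limits.
7. Measure conditioning within each patient as the proportion painful after the light paired with hotter stimuli minus the proportion after the other light. Rates near 100% leave little room for this difference.

Keep the self-set temperature if it gives about half painful reports throughout the pilot. If it gives far more, weaken it and repeat the pilot before enrolling the main sample.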